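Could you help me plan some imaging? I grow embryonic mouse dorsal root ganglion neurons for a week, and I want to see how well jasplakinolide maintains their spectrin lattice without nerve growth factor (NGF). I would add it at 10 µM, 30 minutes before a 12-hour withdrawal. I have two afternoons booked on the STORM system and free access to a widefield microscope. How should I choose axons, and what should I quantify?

Use both microscopes, because you need two measurements. Expect your treatment to retain βII-spectrin periodicity while leaving a few stretches with tubulin but no spectrin stain. Withdrawal by itself does something different over 12 hours, lowering periodicity while coverage holds. STORM scores from well-stained regions would overstate the rescue.

Set up vehicle and drug, each with and without NGF, and label βIII-tubulin alongside spectrin. Most importantly, look only at tubulin when choosing axons. Unbundled ones under 700 nm wide work well, from about 3 mm past the cell body cluster to 40 µm short of the tip.

On the widefield system, threshold both channels, reduce tubulin to centerlines, align them with spectrin, and calculate the fraction of their length that is spectrin-positive. Accept a gap only where tubulin runs through it in focus.

For STORM, use 10 nm bins, autocorrelate 1,900 nm segments, average per axon, and take the 190 nm peak minus the 95 nm trough. Say how you dealt with empty segments. Then plot coverage beside periodicity for all four groups.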